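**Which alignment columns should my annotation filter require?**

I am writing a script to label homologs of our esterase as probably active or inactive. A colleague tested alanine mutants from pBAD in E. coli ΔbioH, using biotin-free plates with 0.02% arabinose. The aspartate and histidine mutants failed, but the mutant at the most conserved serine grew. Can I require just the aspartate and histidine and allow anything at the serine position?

**Best answer:** Those colonies appear whenever cells manage to make a few hundred biotin molecules each. Arabinose can produce enough enzyme for even a nucleophile mutant to manage that, so your filter could label nearly dead homologs as active.

Ask your colleague to repeat the streaks on biotin-free glycerol plates with avidin and no arabinose. Provided the wild type grows and the empty vector fails, use that result. If the serine mutant needs induction, keep the serine in your filter as the likely nucleophile, pending assays of purified protein.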